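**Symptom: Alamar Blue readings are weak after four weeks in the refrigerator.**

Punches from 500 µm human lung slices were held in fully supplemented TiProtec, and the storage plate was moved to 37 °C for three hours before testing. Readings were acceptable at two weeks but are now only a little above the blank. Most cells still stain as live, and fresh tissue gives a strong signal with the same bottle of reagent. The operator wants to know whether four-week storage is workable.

Such readings arise when cells keep their membranes but fail to resume normal metabolism. In lung slices stored for three to four weeks and warmed in the same liquid, TiProtec's iron chelators can have this effect, lowering activity roughly fivefold by the fourth week. Repeating the live/dead stain will not reveal it.

**Remedy:** Leave both deferoxamine and LK 614 out of the next batch.

**Confirmation:** The supporting evidence is thin, so test the change on your own tissue.

1. Record each donor's baseline after an overnight rest.
2. Randomize punches from one slice between TiProtec with and without chelators.
3. After 28 days, warm both sets in their storage solution for three hours.
4. Incubate triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12.
5. Compare 100 × (stored signal − blank) / (baseline signal − blank) within each donor.

Four-week storage is workable only if about half of fresh activity meets your needs. Otherwise, shorten it, preferably to 14 days or less. Washing out chelators before warming is an untested rescue.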